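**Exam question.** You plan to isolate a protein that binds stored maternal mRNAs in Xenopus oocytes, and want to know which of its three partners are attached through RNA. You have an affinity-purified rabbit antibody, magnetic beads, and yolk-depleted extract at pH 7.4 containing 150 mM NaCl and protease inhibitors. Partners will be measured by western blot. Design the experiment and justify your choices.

**Model answer.** The natural test is to destroy the RNA and see which partners leave. This requires an enzyme to work inside a dense assembly, and crowded material can exclude an enzyme so that a perfectly good substrate goes uncut. In chromosome-contact mapping, thick sections of fixed tissue are poorly digested by the restriction enzyme MboI, possibly because it diffuses through them badly.

Stored mRNAs are packaged with proteins, which might hinder a nuclease much as the tissue seems to. RNA dependence would then be underestimated, and a tethered partner misclassified as protein-bound.

In cultured-cell lysates, some mRNA-protein particles resist even 100 µg/mL RNase A at 150 mM NaCl but become sensitive in high salt, probably by loosening. For oocytes this is only a suspicion, which the design should test.

I would prepare two tubes each at 150, 450 and 600 mM NaCl, adding RNase A to 100 µg/mL to one and buffer to the other. I would try 30 minutes at 25 °C, adjusting after measuring surviving RNA, because salt also affects the enzyme. After identical immunoprecipitations, I would normalise each partner to bait and compare within pairs. Each partner should be judged at the highest salt concentration at which its undigested control retains it, where loss with RNase indicates attachment through RNA.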